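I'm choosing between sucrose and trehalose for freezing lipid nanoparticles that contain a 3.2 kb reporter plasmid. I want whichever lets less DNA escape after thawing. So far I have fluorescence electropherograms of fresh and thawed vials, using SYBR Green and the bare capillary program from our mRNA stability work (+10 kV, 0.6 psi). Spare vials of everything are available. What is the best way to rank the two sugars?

Use those spare vials, because your current traces cannot measure leakage. Unlike mRNA, escaped plasmid overlaps the dye-stained particles under positive voltage. A sugar that protects badly could appear to retain everything.

**Reverse the polarity and suppress electroosmosis.** Give the capillary a one-minute rinse with dynamic neutral coating rather than NaOH, fill with 25 mM Tris (pH 8.0, 1:10,000 SYBR Green), and run at −10 kV with 0.6 psi toward the detector. Escaped DNA should emerge well before the particles.

Quantify that early peak with matrix-matched standards, including the relevant sugar, and allow for dilution. Relative areas exaggerate leakage because released DNA is brighter. For total DNA, repeat after ten minutes in propanol, titrated within 10–50% until release levels off. Calculate 100 × free / total, subtract the fresh value, and favor the smaller increase.

Supporting evidence is sparse, so test spike recovery and linearity in both sugars. Keep your positive-polarity traces for following changes in particle subpopulations, which the reversed run resolves poorly.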